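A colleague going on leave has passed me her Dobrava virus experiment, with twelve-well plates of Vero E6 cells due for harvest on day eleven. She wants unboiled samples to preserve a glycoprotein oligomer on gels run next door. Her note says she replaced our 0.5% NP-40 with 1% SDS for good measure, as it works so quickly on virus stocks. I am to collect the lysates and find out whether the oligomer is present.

Her precaution probably points the wrong way. Infected monolayers can retain live hantavirus in unheated 1% SDS even though free virus succumbs quickly. Half an hour in the milder 0.5% NP-40 is more promising, but I cannot assume it works for Dobrava.

First I will test the complete buffer on our densest infected wells at minimum volume, filter out the detergent, allow at least 7–9 days of outgrowth and check by immunostained plaque assay, with recovery and carryover controls. A single positive treated replicate means failure. The gels wait for a pass and biosafety sign-off.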